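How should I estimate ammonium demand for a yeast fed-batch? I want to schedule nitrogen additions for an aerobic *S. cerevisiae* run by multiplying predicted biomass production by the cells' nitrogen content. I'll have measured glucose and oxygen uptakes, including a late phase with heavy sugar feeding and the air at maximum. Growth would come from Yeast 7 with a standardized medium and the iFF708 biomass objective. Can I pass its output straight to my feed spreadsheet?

Make one model edit first, or you will overestimate nitrogen demand in that late phase. When glucose uptake is high relative to oxygen uptake, Yeast 7 in your configuration predicts too much growth, even with both rates constrained. The excess comes from a high-flux loop through a mitochondrial aspartate transport reaction, and your spreadsheet would turn it into ammonium for cells that never appear.

In COBRApy, run:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

Leave the aspartate-glutamate exchanger alone. For each interval, constrain glucose and oxygen to your readings and maximize growth. With this edit, predicted growth correlates well with measured growth. Don't begin by increasing ATP maintenance to bring the numbers down, because the loop would still be available.

Then multiply the growth rate by the total dry biomass in the vessel and by its nitrogen mass fraction to get grams of nitrogen needed per hour. Build the whole schedule, early intervals included, from the model with r_1117 shut.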